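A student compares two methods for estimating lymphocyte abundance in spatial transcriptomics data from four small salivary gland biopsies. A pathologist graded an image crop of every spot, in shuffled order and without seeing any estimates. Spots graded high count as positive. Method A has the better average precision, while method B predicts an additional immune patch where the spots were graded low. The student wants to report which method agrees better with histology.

**What would a hasty verdict get wrong?** It might credit B with discovering an overlooked infiltrate, although those spots were examined and graded low.

**When would that explanation deserve testing?** It deserves testing when negatives are simply whatever lies outside hand-drawn outlines. Outlines can omit whole infiltrates, so disagreements then need blinded regrading alongside marked and random spots. Here, every spot already has its own independent grade.

**How should the student proceed?** She should score both methods as usual, count B's patch as false positives, and report that A agrees better on these biopsies.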